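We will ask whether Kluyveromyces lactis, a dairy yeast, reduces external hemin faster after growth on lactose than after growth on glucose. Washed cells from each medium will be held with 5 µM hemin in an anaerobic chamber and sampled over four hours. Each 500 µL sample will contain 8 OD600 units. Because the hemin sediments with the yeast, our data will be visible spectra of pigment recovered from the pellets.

**Extraction.** Pellets will receive 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and be spun immediately. The standard 40% reagent would inflate the ferrous signal, probably by lysing cells and freeing reductants. Only the cleared extract will be brought to 20% pyridine, by combining 500 µL with 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. All solutions will be fresh, deoxygenated and free of ferricyanide.

**Pilot.** Support for this concentration is limited, and species may differ. We will first try 10%, 20% and 40% on spare pellets, adopting the lowest that gives steady readings and adequate recovery after dithionite.

**Readout.** Sealed 900 µL portions will be scanned four times within 15 minutes, then again after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH. Upward drift will flag possible leakage, and downward drift possible oxygen entry.

**Outcome.** Percent reduced is 100 × A557 before dithionite / A557 afterward, using blanked, baseline-corrected spectra. We will compare its slope over incubation time between sugars.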